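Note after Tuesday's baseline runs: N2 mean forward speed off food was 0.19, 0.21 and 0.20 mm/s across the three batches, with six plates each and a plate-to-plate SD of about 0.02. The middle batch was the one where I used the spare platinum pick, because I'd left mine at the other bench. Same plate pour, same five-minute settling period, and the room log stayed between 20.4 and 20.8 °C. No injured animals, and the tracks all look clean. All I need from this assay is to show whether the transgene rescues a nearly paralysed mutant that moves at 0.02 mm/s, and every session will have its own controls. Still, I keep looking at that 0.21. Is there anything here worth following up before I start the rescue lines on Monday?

No, there's nothing here to follow up. With a plate-to-plate SD of 0.02 and six plates, each batch mean has a standard error of about 0.008 mm/s, so 0.19, 0.21 and 0.20 is just the scatter I should expect. One batch had to come out highest, and I have no reason to blame the pick. The gap between mutant and N2 is 0.18 mm/s, nine times the whole spread of the baselines, and each session's controls will cover any drift.

I'll start the rescue lines on Monday with the same protocol. If they carry extrachromosomal arrays, I'll record non-transgenic siblings alongside them as the closest mutant control.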